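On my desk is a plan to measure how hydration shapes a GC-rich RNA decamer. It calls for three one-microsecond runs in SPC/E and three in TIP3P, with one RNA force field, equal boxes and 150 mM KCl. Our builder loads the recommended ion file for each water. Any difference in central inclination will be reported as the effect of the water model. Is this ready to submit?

The builder makes a second choice for me whenever I make the first. A comparison like that measures the sum of both changes, and replication only makes the sum more precise.

Here the second choice is a different potassium. Its radius parameter is 1.59 Å for SPC/E and 1.71 Å for TIP3P, and the well depth differs too. The SPC/E ion binds more at phosphates and in the major groove, so I expect greater inclination there, and our report would overstate what hydration does. The evidence is narrow, but points to ions causing half or more of such a gap.

It isn't ready, because 150 mM in both boxes doesn't mean equal binding. I'll add both crossed combinations of water and ion set, with the same boxes, ion numbers and replication. Within each water I'll subtract inclination with TIP3P ions from inclination with SPC/E ions. The mean of those two differences is the ion effect, and removing it from the original gap leaves the water effect. I'll also count K⁺ within about 3.5 Å of the RNA, to see whether binding follows the ion set too.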